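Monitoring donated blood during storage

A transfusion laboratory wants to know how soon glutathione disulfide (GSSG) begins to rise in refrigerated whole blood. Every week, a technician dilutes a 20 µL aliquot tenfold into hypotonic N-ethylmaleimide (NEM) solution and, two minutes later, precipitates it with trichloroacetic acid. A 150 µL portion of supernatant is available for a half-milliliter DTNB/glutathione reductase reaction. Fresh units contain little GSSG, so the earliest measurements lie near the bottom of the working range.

Sensitivity here depends heavily on which solvent removes the unreacted NEM. Traditional dichloromethane extraction leaves the enzyme cycling at only about half speed, and chloroform and ethyl acetate slow it still more. The probable reason is that a little solvent dissolves in the extract, which forms a large share of the reaction. Unextracted calibrators then cause underestimates, while extracted calibrators give correct but less sensitive readings.

Three extractions with 750 µL of 1-octanol avoid nearly all of this loss, retaining some 95% of the rate. Shake for two minutes each time, spin for 30 seconds at 10,000 × g, and aspirate the octanol from the top. Transfer the remaining liquid straight into 350 µL of 0.2 M phosphate, pH 7.4, plus 5 µL of 2 M Tris base. Supply DTNB and NADPH at 0.15 mM each and reductase at 0.2 U/mL, then follow A412 for two minutes. Convert blank-subtracted rates using calibrators handled identically.

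These approximate losses have a narrow evidence base. Each laboratory should verify them by running processed and unprocessed GSSG side by side.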